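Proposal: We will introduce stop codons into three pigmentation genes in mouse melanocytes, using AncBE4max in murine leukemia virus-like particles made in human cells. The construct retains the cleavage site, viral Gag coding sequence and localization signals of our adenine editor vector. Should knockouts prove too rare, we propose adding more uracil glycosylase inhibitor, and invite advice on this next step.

Review: The fallback assumes that enough editor arrives, yet the editor shares a reading frame with an inherited carrier. When two proteins are made as one chain, a poorly expressed segment can ration the whole. The viral Gag sequence probably does that in these human producers. Scarce knockouts would then be attributed to melanocyte DNA repair, and effort spent on the recipients while the particles remained underfilled.

The first contingency should be a packaging test. Humanizing the fusion's Gag codons approximately doubles AncBE4max content and can improve editing in mouse cells severalfold at the best sites, though smaller gains are likelier. Whether it beats extra inhibitor is unknown.

Please optimize for the human producers, keeping the protein sequence and the separate helper unchanged. Prepare native and recoded particles together, determine editor per unit of p30 capsid by ELISA, and follow dose curves with a matched-dose comparison at each gene. If loading improves without more knockouts, investigate uracil repair, alongside guide loading, cargo release and deaminase activity.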